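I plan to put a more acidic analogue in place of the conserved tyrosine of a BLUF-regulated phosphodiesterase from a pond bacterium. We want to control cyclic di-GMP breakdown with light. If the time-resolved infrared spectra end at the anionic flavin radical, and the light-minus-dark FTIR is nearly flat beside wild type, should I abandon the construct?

Most people would drop it, treating the FTIR as confirmation. Yet a purified BLUF cyclase, OaPAC, can show both signs and still catalyse efficiently under steady light, for unknown reasons. That makes discarding your phosphodiesterase a risk.

Measure hydrolysis at saturating cyclic di-GMP for variant, wild type and a no-enzyme blank, in darkness and continuous blue light. A small flavin red shift would be encouraging, though only a tentative clue. Keep the construct if light raises its rate. Shelve it if it works equally in both, or matches the blank while wild type responds.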